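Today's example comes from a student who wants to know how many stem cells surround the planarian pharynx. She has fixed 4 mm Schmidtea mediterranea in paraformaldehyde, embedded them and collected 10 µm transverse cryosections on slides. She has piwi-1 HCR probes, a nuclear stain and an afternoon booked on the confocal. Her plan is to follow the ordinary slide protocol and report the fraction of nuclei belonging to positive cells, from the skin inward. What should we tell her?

A hasty verdict would be that her central cells will be too dim, and that she must rebuild her protocol. That confuses a cell's position in the living animal with its position during staining.

The concern belongs to whole worms, where reagents must cross many layers of fixed tissue. In that setting, you follow bleaching with DEEP-Clear S1 for 30 minutes at 37°C, because it improves deep labeling and cell brightness together. Proteinase K mainly improves access. But her sections are ten micrometers thick, about one cell. The tissue beside the pharynx is as exposed as the skin, so she should proceed as planned.

First, she brings the slides to room temperature, rinses away the embedding medium and performs the slide protocol's usual permeabilization. Second, she prehybridizes and applies the probes at 37°C in a humid chamber, using the concentration and time that protocol specifies. Third, she removes unbound probe with the standard washes and rinses in 5× SSC with detergent.

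Fourth, she heats each hairpin separately to 95°C for 90 seconds and lets it cool in the dark for half an hour. Meanwhile, the sections equilibrate in amplification buffer. She adds the hairpins at 60 nM each and leaves the slides overnight at room temperature.

Fifth, she washes, stains the nuclei and mounts in Fluoromount-G or ProLong Glass. Scale S4 is unsuitable because it extinguishes HCR fluorescence.

Finally, she images at constant settings, alongside a no-probe slide and sections from an irradiated worm depleted of stem cells. She checks a few automated counts by eye, uses sections spaced far enough apart to avoid scoring a cell twice, and calculates the positive fraction at each distance from the skin. Each animal counts as one replicate. Her ordinary protocol suits her question.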